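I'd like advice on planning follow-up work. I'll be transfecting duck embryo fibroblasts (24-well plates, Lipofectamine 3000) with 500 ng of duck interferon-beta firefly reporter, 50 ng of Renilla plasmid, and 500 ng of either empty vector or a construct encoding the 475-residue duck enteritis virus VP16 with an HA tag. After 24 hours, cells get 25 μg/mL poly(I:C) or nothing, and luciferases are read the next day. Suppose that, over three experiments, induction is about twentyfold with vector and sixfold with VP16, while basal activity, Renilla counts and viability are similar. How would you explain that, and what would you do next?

A fall from twentyfold to sixfold is a reduction of about 70% in stimulated reporter activity. Because VP16 is a transcriptional regulator, one possibility is that it distorts the ratio by changing the Renilla control, raising the baseline or competing for general transcription factors. That would require roughly a threefold shift in a denominator, or a broad loss of expression. Similar basal activity, Renilla counts and viability argue against both, and the total DNA is matched.

The HA tag also deserves a thought. It adds nine residues to a protein of 475, and to explain the result it would have to create an inhibitory activity that VP16 otherwise lacks. Small tags occasionally impair a function, but rarely confer one, particularly one confined to the induced response. The tag is therefore an unlikely explanation, and retagging need not precede the follow-up.

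The likeliest reading is that VP16, when expressed in these cells, inhibits poly(I:C)-triggered activation of the duck interferon-beta promoter. The next step is to confirm this on endogenous genes by measuring interferon-beta, Mx and OASL transcripts, using a VP16 dose series at constant total DNA with expression checked by anti-HA blot. The block can then be located by driving the reporter with duck RIG-I or MDA5, MAVS, TBK1 and IRF7, since ducks lack IRF3. If VP16 suppresses upstream activators but spares a downstream one, it probably acts between them, whereas suppression of all of them points to IRF7 or a later step. Co-immunoprecipitation with the implicated component, together with IRF7 phosphorylation and nuclear entry, would then test the mechanism.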